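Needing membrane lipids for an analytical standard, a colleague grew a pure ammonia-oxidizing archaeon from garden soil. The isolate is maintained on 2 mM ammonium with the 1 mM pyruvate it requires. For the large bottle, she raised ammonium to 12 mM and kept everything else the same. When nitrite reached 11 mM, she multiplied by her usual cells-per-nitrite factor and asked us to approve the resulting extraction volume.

Raise the pyruvate along with the ammonium, to at least half the total molar amount. A bottle given 12 mM ammonium calls for 6 mM pyruvate, six times what she supplied.

Pyruvate is spent as it destroys the peroxide formed during ammonia oxidation, so a richer medium needs more, even for an autotroph. Undersupplied cells may go on making nitrite after they stop multiplying. Her reading of 11 mM therefore shows that the substrate was oxidized, but it could promise far more lipid than the bottle holds.

For the existing bottle, she should count the cells, divide the number required by that density, and divide again by her expected recovery fraction. Without a fresh count, she should use the last density she actually measured.

For the next bottle, she should use the corrected recipe and plot counts against nitrite through to the end. The ratio rests on limited experience with Nitrososphaera viennensis, and that plot will show whether it suits her isolate. She should also screen for bacteria, which extra pyruvate encourages.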